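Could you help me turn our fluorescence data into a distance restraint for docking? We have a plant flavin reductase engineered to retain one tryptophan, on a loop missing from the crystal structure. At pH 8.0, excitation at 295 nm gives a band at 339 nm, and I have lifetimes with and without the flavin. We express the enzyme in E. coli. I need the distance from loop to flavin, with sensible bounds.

Measure a tryptophan-free version of the reductase before converting any lifetime into a distance. Although 295 nm light avoids neutral tyrosine, it excites tyrosinate, which emits at 340-345 nm. Some protein tyrosines have a pKa of 7-8 instead of about 10.5, so your lifetimes could belong to several emitters at different positions.

1. Replace the tryptophan with phenylalanine. Record emission at matched concentration, pH and settings, with and without flavin. If it is negligible, take your existing lifetimes to step 5.
2. If the variant emits, titrate its absorbance at 295 nm against pH alongside free tyrosine and fit the pKa. A rise near pH 8 supports tyrosinate once impurities, unfolding and flavin changes are excluded. Subtracting the variant's signal is only approximate, because mutation can change the background.
3. Put 7-azatryptophan in the loop. Grow a tryptophan auxotroph carrying your single-tryptophan construct, wash the cells, starve them for about 30 minutes, and add the analogue before induction.
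4. Excite at 310-320 nm and detect near 380 nm. Verify that unlabelled enzyme gives no band and that labelled enzyme keeps its activity and kinetics. Then remeasure both lifetimes.
5. Fit the donor's anisotropy decay to r(t) = r₀exp(−t/θ). A correlation time θ near 1 ns indicates a mobile side chain, while one matching protein tumbling indicates a fixed one.
6. Calculate E = 1 − τDA/τD, where τDA is the lifetime with flavin and τD is the lifetime without it. Then use R = R₀(1/E − 1)^(1/6), with the half-transfer distance R₀ for your actual donor and flavin.
7. Cross-check E against enhanced flavin emission, since removing the cofactor may move the loop.

If the donor is fixed, give the docking program a wide range. The usual orientation factor of 2/3 assumes free rotation, and a value of 0.02 would roughly halve the distance.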